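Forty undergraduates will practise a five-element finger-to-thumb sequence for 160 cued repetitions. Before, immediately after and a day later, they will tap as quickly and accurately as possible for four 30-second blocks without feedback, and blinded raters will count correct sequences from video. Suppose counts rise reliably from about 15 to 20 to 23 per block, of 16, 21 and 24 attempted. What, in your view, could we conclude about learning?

The obvious reading is that the students became better at the sequence and kept the skill. Correct output rose by a third after practice and was about 50% above baseline a day later.

That reading would be undone if they had merely traded accuracy for speed, since rushing can raise the correct count without any gain in skill. However, errors stayed at about one per block, and accuracy went from roughly 94% to 95% to 96%. A passing warm-up effect would also mislead, but it would have faded by the next day. Blinded scoring makes rater expectation an unlikely explanation, and the tests without feedback show that performance did not depend on outside correction.

The further rise from 20 to 23 could include recovery from fatigue and practice during the tests, so it need not reflect sleep, but either way the skill was retained. The straightforward conclusion holds: the students learned to perform the practised sequence faster with no loss of accuracy, and that learning lasted at least a day.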